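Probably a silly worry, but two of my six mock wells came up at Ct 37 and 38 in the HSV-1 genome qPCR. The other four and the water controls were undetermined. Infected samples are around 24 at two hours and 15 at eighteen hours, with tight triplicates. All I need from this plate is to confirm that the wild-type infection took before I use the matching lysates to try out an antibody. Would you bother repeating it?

No, I wouldn't repeat it. Your infection clearly took: a nine-cycle drop is roughly a 500-fold increase in viral genomes.

Cts of 37 and 38 are at the detection limit and most likely reflect trace carryover or nonspecific signal. They're also at least 22 cycles behind your eighteen-hour samples, a difference of millions of fold, so they don't affect your conclusion.

Note the two wells and go ahead with the antibody. If it's against a viral protein, run the eighteen-hour lysate beside an equal amount of mock, so you can spot any cross-reacting host bands.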